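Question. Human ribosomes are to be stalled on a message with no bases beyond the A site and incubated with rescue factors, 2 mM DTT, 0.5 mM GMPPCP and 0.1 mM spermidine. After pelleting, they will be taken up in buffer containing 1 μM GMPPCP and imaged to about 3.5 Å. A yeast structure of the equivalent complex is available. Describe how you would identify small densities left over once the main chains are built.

Model answer. This design creates a vacancy and exposes it, for a time, to concentrated additives. Whenever that is done, the map may record the history of the sample as well as its biology, since a reagent can occupy the vacated surface and may outlast the solution that delivered it.

The vacancy here is the mRNA entry channel, whose basic and stacking residues normally contact RNA. The additive most like RNA is GMPPCP. Anyone working from the final buffer would think it too dilute to matter, and would be drawn toward a mobile factor domain from the yeast model. A by-product of preparation would thereby acquire a role in rescue.

The assembly nucleotide may persist in that channel despite pelleting and a nominal 500-fold dilution, although how often and by what mechanism are unknown. I would therefore list every reagent at its highest concentration, entering GMPPCP as 0.5 mM, and compare each leftover density with a known nucleotide in the same map. Large features, or those continuous with a chain, should be tried as protein or RNA. For a detached, nucleotide-sized feature in the channel, I would fit GMPPCP before any borrowed domain, then try spermidine, DTT and ions, refining each in one half-map and scoring it in the other. Omitting or substituting GMPPCP is the direct test, and should remove or alter the density. If the nucleotide fits best, I would report it as a probable product of reconstitution, give the assembly concentration and propose no function.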